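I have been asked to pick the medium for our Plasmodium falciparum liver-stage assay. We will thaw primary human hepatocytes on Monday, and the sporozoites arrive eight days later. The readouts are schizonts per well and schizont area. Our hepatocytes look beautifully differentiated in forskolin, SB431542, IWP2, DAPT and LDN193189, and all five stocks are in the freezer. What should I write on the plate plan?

Schizont counts and sizes do not simply follow hepatocyte differentiation. Those five compounds together will probably give me fewer, smaller parasites than B27 medium alone, although three of them help separately. I therefore need to let the parasite readouts choose.

I will plate serum-free Williams' E plus B27 as my baseline, with separate arms for 0.5 µM IWP2 (size), 10 µM SB431542 (counts) and 5 µM DAPT (both). I cannot assume that their benefits add up. Any blend must beat both the baseline and its best ingredient, with donor and sporozoite batch matched.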